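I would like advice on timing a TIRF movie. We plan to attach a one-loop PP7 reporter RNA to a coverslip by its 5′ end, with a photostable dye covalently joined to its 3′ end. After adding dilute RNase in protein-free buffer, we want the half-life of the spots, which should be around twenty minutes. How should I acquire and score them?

Reading lost spots as lost RNA is risky when a label can leave and return between frames. In live U2OS cells, fluorescent tandem PP7 coat protein does just that, staying on one loop for about 3.6 s, so its disappearance usually means dissociation.

Such exchange needs a reversibly bound label. Your RNA carries the loop, but its fluorescence comes from a covalent dye, which cannot hop off and be replaced. A cut releases the dye for good, and the next frame will still show that loss.

An ordinary time lapse will do. Image once a minute for an hour, count the remaining spots, and fit their decay.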